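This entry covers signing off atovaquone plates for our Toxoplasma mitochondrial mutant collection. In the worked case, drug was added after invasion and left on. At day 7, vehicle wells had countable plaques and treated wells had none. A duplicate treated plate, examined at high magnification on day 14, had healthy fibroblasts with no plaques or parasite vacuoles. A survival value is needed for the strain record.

1. Review the microscopy, because blank day-7 wells need longer incubation when they hide slowly growing survivors. This duplicate had neither vacuoles nor plaques a week later, so accept the usual reading.
2. Count the vehicle plaques, because they confirm a viable inoculum and supply the denominator.
3. Calculate 100 × treated plaques / vehicle plaques, and enter the zero as "no survival detected," since very rare survivors could be missed.
4. Record the dose and both observation days, because the result applies to those conditions. No extended repeat is needed.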